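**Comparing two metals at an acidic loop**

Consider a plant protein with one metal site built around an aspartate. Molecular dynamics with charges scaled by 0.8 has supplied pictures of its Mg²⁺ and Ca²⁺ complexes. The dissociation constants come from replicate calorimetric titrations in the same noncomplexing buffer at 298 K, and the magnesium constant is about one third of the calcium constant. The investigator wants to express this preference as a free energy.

Calcium retains more charge than magnesium when bound to oxygen. Affinities computed with both systems scaled by 0.8 can therefore falsely favor magnesium by about 3 kJ/mol, which is why simulated comparisons need each ion calibrated against acetate.

These affinities, however, were measured by calorimetry, so no simulated charge enters them. Apply the ordinary relation ΔG°Mg − ΔG°Ca = RT ln(Kd,Mg/Kd,Ca). A ratio of one third gives about −2.7 kJ/mol. Report this as the protein's magnesium preference in that buffer, with uncertainty estimated from the replicate titrations.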